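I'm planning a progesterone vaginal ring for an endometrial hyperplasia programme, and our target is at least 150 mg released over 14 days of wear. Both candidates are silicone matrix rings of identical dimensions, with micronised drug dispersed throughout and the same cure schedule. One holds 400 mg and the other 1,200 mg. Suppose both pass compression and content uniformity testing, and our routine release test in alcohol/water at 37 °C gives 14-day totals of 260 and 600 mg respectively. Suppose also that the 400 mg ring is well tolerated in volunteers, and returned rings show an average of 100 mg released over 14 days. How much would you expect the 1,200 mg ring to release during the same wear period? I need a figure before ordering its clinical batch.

The 400 mg ring releases 260 mg in alcohol/water but only 100 mg in volunteers. Applying that ratio to the stronger ring gives about 230 mg, while square-root scaling with loading gives about 170 mg. Both clear the target, but both assume that loading matters as much during wear as it does when diffusion through silicone controls release.

Alcohol/water dissolves progesterone well and keeps the ring surface depleted. In the vagina, this poorly soluble drug must cross a small volume of aqueous fluid and enter tissue. The large shortfall during wear suggests that this external step provides most of the resistance. Both rings contain undissolved drug, so both offer the same saturated concentration. Tripling the load keeps the depleted layer thinner, but cannot raise that concentration, and the surface area is unchanged.

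Exhaustion does not explain the shortfall, since 300 mg remains. The shared cure schedule and passing quality tests make a manufacturing fault unlikely, and good tolerability gives no reason to suspect frequent removal. Alcohol could speed diffusion within the silicone itself, which would leave more room for a loading benefit during wear, but aqueous alcohol swells silicone only slightly.

I can estimate the benefit by treating the two resistances in series. If matrix release follows the square root of time, delivering 100 mg from the weaker ring takes about two days under sink conditions. The other twelve days then reflect external transport, implying a ceiling near 8.4 mg daily, or about 118 mg per fortnight. For the stronger ring, the matrix contribution falls to about half a day, giving roughly 113 mg. Some enhancement by alcohol in the laboratory test would push that estimate up a little.

My forecast is about 120 mg over 14 days, and I would not order the 1,200 mg clinical batch expecting it to meet 150 mg. I would redesign for roughly 50% more surface area and confirm delivery from residual drug in a small wear study. I am fairly confident that the present ring would fall short, though less sure of the exact figure, because external control is inferred from one loading.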